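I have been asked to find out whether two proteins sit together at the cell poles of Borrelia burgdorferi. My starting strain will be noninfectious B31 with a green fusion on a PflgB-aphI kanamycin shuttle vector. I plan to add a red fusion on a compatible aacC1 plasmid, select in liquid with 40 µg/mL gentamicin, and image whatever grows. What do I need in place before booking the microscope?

I need cells that really carry both plasmids. B31 with this kanamycin vector grows at 40 µg/mL gentamicin, most likely owing to the cassette, and takes about four times the usual amount to stop. I could end up scoring untransformed cells as lacking red foci. First I'll titrate gentamicin against the green parent, matching my selection's density, medium and duration. If it grows at 40, I'll try a dose that stops it, 80 µg/mL or more, beside a no-DNA control. Only PCR-confirmed clones will go to the microscope.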